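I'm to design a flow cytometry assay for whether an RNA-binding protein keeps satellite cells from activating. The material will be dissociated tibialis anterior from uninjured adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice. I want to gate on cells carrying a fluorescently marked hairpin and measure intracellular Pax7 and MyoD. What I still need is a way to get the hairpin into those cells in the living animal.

The tva allele is the useful detail, because after tamoxifen these satellite cells display the RCAS receptor. Rejecting that virus for its bias toward cycling cells would be premature. Through the tail vein, it labels enough of them in this uninjured muscle to read out a knockdown. Not every lab gets the same result, and dissociation loses cells, so I'll test the yield on our cytometer.

I'll wait three days after tamoxifen, then inject concentrated, titered RCASBP(A) encoding mCherry and a scrambled hairpin for three days running. A few TVA-negative mice will be dosed beside a few TVA-positive ones. I can't assume infection happens at rest, so all get continuous EdU over the dosing period and several further days. Three weeks after dosing, I'll count mCherry+ Pax7+ events and their EdU status, using staining that preserves mCherry detection.

With ample events, TVA dependence and an EdU-negative majority, I'll test my hairpin against titer-matched scrambled virus and check depletion. Anything less, and I'll move to a vector that doesn't rely on division.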